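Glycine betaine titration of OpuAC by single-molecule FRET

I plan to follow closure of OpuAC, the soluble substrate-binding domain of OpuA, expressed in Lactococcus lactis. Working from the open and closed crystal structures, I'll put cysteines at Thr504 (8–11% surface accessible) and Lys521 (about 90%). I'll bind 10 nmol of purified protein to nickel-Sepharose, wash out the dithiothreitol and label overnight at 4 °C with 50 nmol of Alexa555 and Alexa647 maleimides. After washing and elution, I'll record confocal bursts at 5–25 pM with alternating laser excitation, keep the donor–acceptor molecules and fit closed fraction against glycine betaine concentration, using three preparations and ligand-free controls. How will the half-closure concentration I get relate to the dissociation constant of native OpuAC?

At picomolar protein I can ignore ligand depletion, so half-closure should give the dissociation constant of the molecules I observe. My question is whether those still behave like native OpuAC.

Lys521 is well exposed and should tolerate a dye. Thr504, however, is about 90% buried. Replacing it removes packing contacts and possibly hydrogen bonds, and attaching a charged dye of roughly a kilodalton probably forces its neighbours to move. Overnight labelling can capture transient exposure of that cysteine. If labelling is merely inefficient, I lose bursts, but every donor–acceptor molecule I keep necessarily has a dye at 504, so sorting cannot remove the perturbation.

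How much would matter? Affinity is coupled to closure, and only about 1.4 kcal/mol shifts it tenfold, which is quite plausible for a buried site. All three preparations would share that shift, and the titration could still look clean.

I therefore expect half-closure to overestimate the native dissociation constant, plausibly severalfold or more, although the size and even the direction need measuring. I'd move the 504 cysteine to a residue exposed in both structures, then compare the FRET midpoint with wild-type affinity measured by calorimetry or tryptophan fluorescence in the same buffer. Testing only the unlabelled mutant would miss the dye's effect.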